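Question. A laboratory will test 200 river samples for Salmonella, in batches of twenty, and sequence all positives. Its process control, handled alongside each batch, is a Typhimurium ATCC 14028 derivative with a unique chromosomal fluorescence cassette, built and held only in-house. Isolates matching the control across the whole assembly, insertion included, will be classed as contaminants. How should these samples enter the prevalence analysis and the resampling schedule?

Model answer. Excluding matches to a control risks underestimating prevalence when the same genotype also exists in nature. Ordinary 14028 descendants do occur in rivers, and their core genomes can be indistinguishable from stocks, so a core match alone would not justify exclusion.

Here, however, the match includes an engineered insertion confined to this laboratory. Circulating members of the lineage lack it, and the tagged strain is handled beside the samples. Both marker and handling history identify laboratory contamination, so the usual treatment is correct.

Record the affected samples as invalid and omit them from both numerator and denominator. Schedule replacements from the same sites in the next collection round, and calculate prevalence from the valid results.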